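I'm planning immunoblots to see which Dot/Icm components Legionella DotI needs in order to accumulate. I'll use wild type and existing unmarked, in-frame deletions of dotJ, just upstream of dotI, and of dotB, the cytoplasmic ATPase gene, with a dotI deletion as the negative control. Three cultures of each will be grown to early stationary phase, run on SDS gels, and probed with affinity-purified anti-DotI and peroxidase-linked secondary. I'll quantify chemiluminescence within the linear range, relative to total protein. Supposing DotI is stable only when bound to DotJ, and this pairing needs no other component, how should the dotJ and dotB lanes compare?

A newly made DotI molecule enters the inner membrane and, on the stated model, either binds DotJ or is degraded. Without DotB, it still finds its partner, although secretion has stopped. Without DotJ, it is vulnerable from the moment it is made, so no protected pool builds up before early stationary phase. Dot/Icm activity is unnecessary for growth in broth, so the strains should reach harvest in comparable states, and denaturation in SDS then preserves the difference.

Deleting dotJ could also reduce expression of the downstream dotI gene. However, an unmarked, in-frame deletion introduces neither a terminator nor a premature stop codon. Mimicking severe instability would require a severalfold loss of synthesis, which is unlikely unless the deletion removes the dotI ribosome-binding site or another expression signal. The junction sequence and restoration of DotI by dotJ supplied in trans would confirm this.

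The dotJ lane should therefore show much less DotI than wild type, possibly as little as the dotI deletion, while the dotB lane should be close to wild type relative to total protein. Any faint band remaining without DotJ would represent newly made protein awaiting degradation.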